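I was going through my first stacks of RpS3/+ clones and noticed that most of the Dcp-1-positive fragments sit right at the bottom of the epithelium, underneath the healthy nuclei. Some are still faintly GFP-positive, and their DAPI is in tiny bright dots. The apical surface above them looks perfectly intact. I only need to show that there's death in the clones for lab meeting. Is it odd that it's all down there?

No, that's just where they should be. Dying wing disc cells are normally extruded basally while their neighbours close over them, leaving the apical surface intact. The bright DAPI dots are condensed, fragmented nuclei, and the faint GFP fits with their having come from the clones.

For lab meeting, show a projection of just the basal slices with GFP, Dcp-1 and DAPI, beside an XZ reslice showing the debris beneath a clone. A full projection makes it hard to see which cells are dying. Add a wild-type clone at the same settings if you have one, although the surrounding GFP-negative tissue will do for comparison.

When you take more stacks, carry on a few microns past the last healthy nuclei, since stopping there misses much of the death.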